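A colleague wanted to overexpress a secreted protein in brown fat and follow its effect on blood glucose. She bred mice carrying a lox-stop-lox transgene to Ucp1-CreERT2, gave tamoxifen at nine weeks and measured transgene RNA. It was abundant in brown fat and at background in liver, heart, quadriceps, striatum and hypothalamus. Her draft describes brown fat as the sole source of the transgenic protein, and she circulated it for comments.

The measurements support strong selectivity, but "sole source" goes beyond them. Ucp1-CreERT2 can also recombine in a small fraction of choroid plexus cells while all her comparison tissues read negative. The plexus secretes into cerebrospinal fluid, so it deserves attention here. Extending her panel by guesswork could easily miss it, because few people would dissect it for a glucose experiment. She should let a reporter choose the samples.

1. Cross this exact driver to Rosa26-tdTomato. A constitutive Ucp1-Cre line may have a different pattern and cannot stand in for it.
2. Induce at nine weeks with the same doses and housing temperature. Include Cre-negative mice to judge autofluorescence and carriers without tamoxifen to judge leak.
3. Examine organs throughout the body under a fluorescence stereomicroscope, then section them to identify labeled cells. Cut through the brain ventricles without pulling out the plexus.
4. In the transgenic mice, collect each candidate site separately and test by PCR for removal of the stop cassette. Floxed alleles differ in how readily they recombine, so red cells alone do not prove that her transgene is on.
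5. If any mice will be kept in the cold, measure transgene RNA in their white fat afterward. Browning activates Ucp1, although recombination requires tamoxifen to be present at the same time.
6. Consider whether protein made at any confirmed extra site could alter glucose. If it could, repeat the key experiment with an independent driver or local Cre delivery to brown fat.

Meanwhile, her draft should name the tissues assayed and state that sparse choroid plexus reporter recombination is known for this line but was not examined. That observation is qualitative and thinly documented, with no physiological consequence established. Her own sections and PCR will show whether it applies to these mice.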